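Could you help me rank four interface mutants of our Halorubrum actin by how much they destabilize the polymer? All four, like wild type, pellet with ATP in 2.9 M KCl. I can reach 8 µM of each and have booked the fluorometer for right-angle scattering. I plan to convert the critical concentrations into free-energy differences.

Secure a signal first, because even wild type may pellet without scattering detectably. Pilot it with and without 17.6% PEG 8000, including ADP and protein-free controls. That dose comes from just one protein, so adjust as needed. If crowding is required, use identical PEG for every variant and read each dilution series after three hours at 37 °C with 3 mM MgATP. Take each blank-corrected breakpoint as Cc, then calculate apparent ΔΔG = RT ln(Cc,mutant/Cc,wild type). Check the ranking by PEG-free pelleting, since crowding can move the thresholds.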